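In an electrophoretic mobility shift assay (EMSA), a ligand can increase free probe without visibly reducing the soluble protein-DNA complex. Reading free probe alone, you could mistake reduced precipitation for promoter release.

In vitro, micromolar His-tagged Csa3, a transcription factor from Saccharolobus solfataricus, precipitates with promoter and unrelated DNA alike, keeping probe out of the gel. Excess of its ligand, cA4, increases free probe while the faint shifted band persists. By binding the protein, cA4 also prevents visible precipitation, which likely explains the extra probe. Promoter affinity in cleared solution changes little, though a roughly twofold weakening remains possible. Weaker nonspecific contacts could be what prevents precipitation, so do not dismiss the effect as an artifact.

A mutant that cannot bind ligand shows whether an effect requires binding. It cannot distinguish release from solubilization when both require ligand binding.

Expect precipitation with this protein under these conditions. How far this extends to other proteins or lower concentrations is not established, so include these cheap controls anyway. Run the promoter beside unrelated DNA of similar length, with and without ligand, at equal probe input. Image the whole gel, including the wells. Divide free, complex, well and smear signals by the total in the DNA-only lane, since normalizing within lanes hides lost material. One minus their sum is the missing fraction.

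Free probe remains a valid readout when binding is specific, wells are clear, signal is conserved and lost complex accounts for the gain. If instead the complex holds while well or missing signal falls, or unrelated DNA responds similarly, test solubility. One way is to look for precipitate after incubating 50 μM protein and 10 μM DNA, with and without 500 μM ligand, for 30 minutes at 20 °C without detergent. Clearing at these high concentrations supports, but does not prove, solubilization in the more dilute EMSA.

Then measure affinity in cleared solution, for example by microscale thermophoresis after spinning for 5 minutes at 6000 rpm. Compare protein and DNA levels before and after spinning, because losses make nominal concentrations wrong. If much disappears, first try less protein or adjusted salt or detergent, and recheck. Titrate both DNAs with no ligand, excess ligand and a nonbinding analogue. Divide Kd with ligand by Kd without it, and judge that ratio against replicate error and the analogue's effect.

Before claiming release, track soluble complex separately from insoluble material and, wherever precipitate forms, measure affinity in cleared solution.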